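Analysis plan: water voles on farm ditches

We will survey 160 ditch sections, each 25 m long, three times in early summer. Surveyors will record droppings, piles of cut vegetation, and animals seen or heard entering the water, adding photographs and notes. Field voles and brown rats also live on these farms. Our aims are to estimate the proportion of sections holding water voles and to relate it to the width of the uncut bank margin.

A single combined detection would accept stale droppings, field vole cuttings and diving rats as water voles, probably raising occupancy and weakening the margin effect. We will therefore estimate true and false detection separately for every sign.

Before modeling, each observation will be graded. A clear view of a water vole within the section, or a moist, freshly trampled latrine with pellets of diagnostic size and shape, will count as unambiguous. Glimpses, splashes, scattered droppings and cuttings will count as ambiguous. Encounters and droppings can therefore each fall in either grade.

Each combination of sign and grade, s, will have a binary record per visit:

y_s ~ Bernoulli(z·p_s + (1−z)·f_s),

where z ~ Bernoulli(ψ) is occupancy and logit(ψ) depends on margin width. The false detection probability f_s will be zero for unambiguous records, so confirmed sections anchor the true detection probabilities p_s.

We will fit by MCMC, assuming independent signs given occupancy, run posterior predictive checks by sign, and report overall false detection as 1−∏(1−f_s). Because the latrine rule rests on judgment, we will refit with only clear views as confirmation. If confirmations are scarce, we will simplify and test alternative priors.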